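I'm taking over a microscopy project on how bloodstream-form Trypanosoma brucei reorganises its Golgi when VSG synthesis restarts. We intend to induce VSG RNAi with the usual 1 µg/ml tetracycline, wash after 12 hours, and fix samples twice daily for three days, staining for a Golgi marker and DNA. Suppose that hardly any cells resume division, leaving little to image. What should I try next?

I'd look first at the step where an instruction is supposed to be withdrawn. Rinsing only dilutes a compound, and if it started far above its effective level, it may finish above that level too. The system then never receives the order to restart.

Our tetracycline would be hundreds of times more than the arrest needs. Leftovers could keep VSG mRNA down, and I might abandon the project believing these cells can't resume synthesis. I don't know that high doses defeat washing, so this remains a candidate explanation.

My instinct would be to stay with tetracycline, as the less stable, more weakly binding inducer. In practice, though, it takes about 2 ng/ml and is described as more erratic. Doxycycline gives complete arrest at around 300 pg/ml and still comes out well enough for cells to recover.

So my next attempt will be doxycycline, titrated downwards. Those numbers belong to one line, so I'll run 3, 1, 0.3, 0.1, 0.03 and 0 ng/ml in tetracycline-free serum against our usual induction. The lowest dose giving the same arrest in each repeat gets the 12-hour pulse and a 20 ml wash. I'll check that VSG mRNA comes back before booking the microscope.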